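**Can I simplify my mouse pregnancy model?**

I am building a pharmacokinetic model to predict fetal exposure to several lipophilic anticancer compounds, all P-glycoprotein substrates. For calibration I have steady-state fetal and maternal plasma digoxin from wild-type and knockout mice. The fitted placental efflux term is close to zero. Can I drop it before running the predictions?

Those ratios arise as drug crosses two syncytial layers, with P-glycoprotein between them and gap junctions connecting them. Digoxin, narrow and poorly permeant, apparently takes the junctions, so your fit understates the pump. Dropping it could overpredict fetal exposure to bulky compounds severalfold.

Recalibrate with steady-state paclitaxel, which is bulky and lipophilic, in both genotypes. Measure free fractions by equilibrium dialysis, and fit the total ratio multiplied by fetal over maternal free fraction. The size rule is tentative, so check one of your own compounds in knockouts.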